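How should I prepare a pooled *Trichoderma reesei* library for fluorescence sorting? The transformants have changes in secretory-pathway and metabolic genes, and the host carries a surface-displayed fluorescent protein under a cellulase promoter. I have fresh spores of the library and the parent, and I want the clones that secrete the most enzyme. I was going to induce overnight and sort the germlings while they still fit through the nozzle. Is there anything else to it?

For those targets, induce for days and sort protoplasts. Germlings at about 13 hours suit transcription-factor libraries, but glycosylation, degradation or metabolism variants can look just like the parent at that age. Those processes probably become limiting only under heavy secretion. By then the mycelium is too large for the nozzle, so you digest it into protoplasts. You might expect that to strip away a surface reporter, but enough fluorescence remains.

Take the library and the parent through the same steps.

1. Grow the spores for 24 hours at 28 °C in minimal medium with 2% glucose.
2. Move one-tenth volume into minimal medium with 2% microcrystalline cellulose and shake at 160 rpm for 72 hours.
3. Digest the collected hyphae at 30 °C with 10 mg/mL lysing enzymes and 1 mg/mL cellulase in osmotically stabilized buffer until protoplasts are plentiful.
4. Filter off hyphae and cellulose, hold the cells in about 1 M sorbitol, and run at low pressure.
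5. Look for a bright tail beyond the parent. If there is none, try a later harvest before giving up.
6. Sort the brightest cells singly into minimal medium with 2% glucose and 1 M sorbitol. Expect about a third to survive, so collect triple what you need.
7. Regenerate for 96 hours at 28 °C with gentle shaking, then put 10 µL on potato dextrose agar to sporulate.
8. Assay endoglucanase in flasks around day five of induction. Divide by mycelial protein, since leftover cellulose distorts dry weight. Compare with a marker-matched parent, because an auxotroph can underproduce and flatter your clones.

The evidence is thin. Timing has not been separated from inducer or cell form, and 72 hours is only a starting point. It is also unclear where the remaining fluorescence sits, so let the enzyme assay decide. Include randomly picked transformants to learn whether sorting helped.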